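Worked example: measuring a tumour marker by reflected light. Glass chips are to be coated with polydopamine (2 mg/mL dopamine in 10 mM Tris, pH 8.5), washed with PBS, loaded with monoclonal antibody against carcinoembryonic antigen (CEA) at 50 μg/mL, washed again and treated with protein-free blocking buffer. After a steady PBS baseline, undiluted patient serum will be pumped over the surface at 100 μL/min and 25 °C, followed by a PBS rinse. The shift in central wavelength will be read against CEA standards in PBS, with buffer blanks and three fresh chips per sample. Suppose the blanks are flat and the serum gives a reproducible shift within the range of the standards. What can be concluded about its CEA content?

Let's start with what moves the wavelength: optical thickness at the surface. Any retained protein adds to that, whether or not the antibody caught it. Serum's higher refractive index can also shift the signal, but we can dismiss that if we read after a complete PBS rinse.

Adsorbed protein is harder to remove. Serum contains roughly 70 mg/mL protein, while CEA is usually at a few ng/mL, rising to hundreds or more in some cancers. At 5 ng/mL, we face a roughly ten-millionfold excess. Polydopamine binds proteins readily, including covalently, and blocking reduces this without abolishing it. Even slight fouling could outweigh the captured CEA.

Now imagine serum containing no CEA. We would still expect flat buffer blanks, good PBS standards and a persistent shift that repeats on three chips, because each fouls similarly. That is exactly our result.

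So we cannot assign a CEA concentration, or even say that CEA was detected. The shift is probably mostly other serum proteins, and the PBS curve would overestimate CEA. We need to subtract a matched isotype-antibody chip exposed to the same serum, check that CEA depletion removes the remaining signal, and calibrate in spiked, CEA-depleted serum, with an established immunoassay for comparison.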